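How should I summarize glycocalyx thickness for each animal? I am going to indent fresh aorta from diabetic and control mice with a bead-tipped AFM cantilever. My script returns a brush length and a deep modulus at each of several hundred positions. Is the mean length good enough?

Plot log modulus against log length first. Mouse aorta can contain long, soft covered patches and short, stiff depleted ones, so a mean can disguise lost coverage as thinning. The short lengths could partly reflect a flattened coat, but the likelier source is the fit mistaking depth-dependent cell stiffening for a brush.

Pool if you see one long, soft cluster. If you see two, check that hyaluronidase on a paired sample shifts curves into the stiff one without much moving either center. If so, try classifying the curves, report coverage separately, and take length from covered sites only.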